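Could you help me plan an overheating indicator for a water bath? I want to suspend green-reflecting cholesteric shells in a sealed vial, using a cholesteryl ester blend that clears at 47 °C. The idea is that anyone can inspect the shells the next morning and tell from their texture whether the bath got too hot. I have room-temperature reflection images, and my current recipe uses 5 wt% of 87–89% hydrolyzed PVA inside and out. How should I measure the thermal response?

Change the PVA first, because your indicator has to be readable after it cools. Shells protected by your present grade can get through heating, only to break within seconds of becoming cholesteric again. You might have no shells left to inspect.

Prepare both water phases with 5 wt% of 99+% hydrolyzed PVA, 85–124 kg/mol, dissolving it at about 90–95 °C. Although less surface-active, it should carry the shells through the return transition. It should also hold tangential anchoring right up to clearing, so an earlier anchoring change will not blur your threshold.

Make and anneal the shells while they are cholesteric, then photograph and count a small sample. Approach 47 °C at about 0.3 K/min, clear it fully, and start a video before cooling. Recount and photograph it once cool. Expect survivors to show an irregular fan texture that reorganizes very slowly, and check that it is still distinct the next morning.

This advice rests on qualitative evidence from one family of short-pitch mixtures. Your esters may be more forgiving, so run the old recipe alongside the new one.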